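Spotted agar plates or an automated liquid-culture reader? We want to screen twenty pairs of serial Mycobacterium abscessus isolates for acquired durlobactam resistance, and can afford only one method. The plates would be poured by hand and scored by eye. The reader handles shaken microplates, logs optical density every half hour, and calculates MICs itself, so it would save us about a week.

Best answer: These options differ in how the bacteria grow, as well as in how you read them. If a difference between strains depends on growth conditions, a better detector can't be trusted to recover it under the wrong ones.

Your reader is still a broth assay. For unknown reasons, loss of PonA1 moves the conventional durlobactam broth MIC twofold or less, although the agar MIC climbs more than sixteenfold. I suspect the reader would also pass resistant isolates as unchanged. You'd need to see it separate a known resistant strain from its parent before believing otherwise.

Take the plates. Pour 7H10 with twofold dilutions spanning 1 to at least 128 mg/L, plus drug-free wells. Spot 15 µL at an OD600 of 0.05, keeping each pair with a susceptible reference, and read at five days. Flag rises of at least fourfold that hold in an independent run.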